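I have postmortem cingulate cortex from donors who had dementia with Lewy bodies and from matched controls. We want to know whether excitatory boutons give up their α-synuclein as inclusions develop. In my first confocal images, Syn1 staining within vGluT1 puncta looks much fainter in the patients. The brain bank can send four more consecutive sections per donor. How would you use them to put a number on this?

Spend them chiefly on a second α-synuclein antibody. Syn1 recognizes residues 91–99, which border the fibril core, so faint boutons in diseased cortex could contain protein that it cannot reach.

1. Label one section for vGluT1 and Syn1, and its neighbor for vGluT1 and a C-terminal epitope around residues 130–140.
2. Use the third for pSer129, which could compete with the C-terminal antibody if combined. Divide the fourth between negative controls, giving each antibody its own fixed cutoff.
3. Outline boutons using only vGluT1, and record their density and background-subtracted α-synuclein signal.
4. Average by donor. For each antibody, report 100 × (1 − patient mean / control mean), followed by the percentage of positive boutons.

Dimming at both epitopes supports depletion. Any excess with Syn1 may be masking, particularly if the antibodies label control boutons equally well. Make intensity your headline, since positive counts can diverge widely even when intensities roughly agree.

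The support for this comes from limited mouse work, so vary your cutoffs to test it in your tissue. Remember also that truncation can remove C-terminal epitopes.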